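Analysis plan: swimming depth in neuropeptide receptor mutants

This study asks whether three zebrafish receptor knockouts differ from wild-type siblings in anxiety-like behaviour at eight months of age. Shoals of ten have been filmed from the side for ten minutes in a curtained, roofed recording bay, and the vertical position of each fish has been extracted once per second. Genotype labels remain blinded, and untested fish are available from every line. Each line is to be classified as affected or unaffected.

Classification will await matching recordings of fresh shoals with the same tank uncovered in the middle of the room. Enclosure can conceal strong bottom-dwelling in some mutants and bring out surface-dwelling in others, although how commonly is unknown. Control behaviour will not be used to validate either setting, because it may be identical in both.

Using shoal means for each vertical third, we will estimate D = mutant − wild type per setting, and the interaction D(exposed) − D(enclosed). A line will be called unaffected under these conditions only if intervals exclude a meaningful difference in both.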